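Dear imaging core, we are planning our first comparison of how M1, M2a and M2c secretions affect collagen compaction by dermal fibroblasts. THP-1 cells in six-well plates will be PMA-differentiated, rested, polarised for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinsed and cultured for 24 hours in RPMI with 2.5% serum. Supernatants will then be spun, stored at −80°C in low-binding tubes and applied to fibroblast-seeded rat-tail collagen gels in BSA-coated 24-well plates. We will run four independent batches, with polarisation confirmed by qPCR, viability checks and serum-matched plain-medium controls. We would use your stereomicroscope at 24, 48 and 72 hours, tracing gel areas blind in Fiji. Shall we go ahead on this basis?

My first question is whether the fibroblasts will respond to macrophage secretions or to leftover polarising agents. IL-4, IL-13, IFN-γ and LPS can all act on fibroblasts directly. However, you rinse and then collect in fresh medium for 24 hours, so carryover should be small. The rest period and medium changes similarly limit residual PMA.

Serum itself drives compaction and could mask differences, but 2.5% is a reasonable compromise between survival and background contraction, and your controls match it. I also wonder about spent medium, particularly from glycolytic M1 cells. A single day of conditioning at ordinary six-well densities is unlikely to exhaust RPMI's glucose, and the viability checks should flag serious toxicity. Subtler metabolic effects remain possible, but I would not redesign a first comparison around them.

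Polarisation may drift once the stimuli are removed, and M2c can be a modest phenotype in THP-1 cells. So when are the distinguishing factors released, relative to your collection? Macrophages respond to LPS quickly, releasing much of their TNF-α and other inflammatory cytokines in the first hours and then quietening. Your rinse at 24 hours throws that output away, and the next day's medium comes from cells that are no longer being stimulated. They could still pass as M1 by qPCR while their supernatant has become much like the other two. The gels would then show little difference between subsets, and four batches would simply repeat that misleading result.

How much secretion persists in your cultures is unknown, so I would not rely on the late medium alone. The early medium holds the burst, but it also holds the full dose of polarising agents, whose direct effects on the gels must be accounted for.

The imaging plan can stay, with two additions to the experiment. First, spin and freeze the 0–24 hour medium and test it alongside the 24–48 hour medium, all at 2.5% serum. Second, give each subset an agents-only control, incubated for 24 hours without macrophages. Effects of early medium beyond those controls would point to secreted factors, and the late medium would show how much of that activity the rinse removes.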